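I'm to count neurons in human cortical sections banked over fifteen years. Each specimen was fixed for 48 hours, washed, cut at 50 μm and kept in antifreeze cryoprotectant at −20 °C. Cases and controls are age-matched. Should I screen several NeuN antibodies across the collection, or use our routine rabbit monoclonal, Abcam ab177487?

Donor age is the obvious confounder, but the matching handles it. An old collection read through one binding site does give me pause, because a site that gets covered makes its protein seem to vanish.

That's probably why ab177487 can fail after five years in formalin, while another monoclonal, mouse ab104224 at 1:5,000, can work after twenty. Such storage can also dim NeuN, Iba1 and Nissl and intensify GFAP. Labs differ on this, so with wet archival tissue I'd check antibodies on equally old blocks.

But the effect needs years in fixative, and these specimens had two days. They spent the remainder in a freezer with the formalin washed out. A screen would use up sections for no reason, so I'll stain with ab177487 as usual.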